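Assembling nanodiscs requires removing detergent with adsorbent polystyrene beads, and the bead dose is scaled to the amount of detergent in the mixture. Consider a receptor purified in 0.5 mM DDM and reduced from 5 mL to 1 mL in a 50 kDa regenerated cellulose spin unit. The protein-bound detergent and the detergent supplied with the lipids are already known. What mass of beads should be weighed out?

Assuming complete retention would overstate the bead dose, while assuming free passage would understate it. Micelle mass and cutoff cannot settle the matter, because retention depends on the device and starting concentration. Dilute DDM passes 50 kDa polyethersulfone but accumulates over this cellulose membrane, with a retention factor near 0.6.

Calculate free DDM as initial × [1 + factor × (fold concentration − 1)], giving about 1.7 mM, or 1.7 µmol. Add the known contributions, then apply the protocol's bead-to-detergent ratio. The factor is provisional, so confirm it by spinning and assaying buffer.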